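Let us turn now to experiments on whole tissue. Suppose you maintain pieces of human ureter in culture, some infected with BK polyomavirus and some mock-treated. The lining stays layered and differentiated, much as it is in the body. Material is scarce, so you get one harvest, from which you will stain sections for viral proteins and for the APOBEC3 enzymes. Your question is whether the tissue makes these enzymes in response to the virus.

What appears on your slide comes from two events that are well separated in time. First the infected cells make viral proteins. Later they begin to break down and are squeezed out of the surface, and that is when APOBEC3 appears, mainly in the virus-negative cells beside them. On day 14, you can see large T antigen and VP1 all along the lining and almost no APOBEC3.

So fix both groups at about day 21. There will be ample infected cells left. Check for inclusions, dissolving nuclei and extrusion, then co-stain several levels for APOBEC3 and virus. Count infected cells, neighbours and remote cells separately against your mocks. Use both a broad APOBEC3 antibody and an APOBEC3A-specific one.

The support for that exact day is slim, so let the morphology guide you. If you see virus but no extrusion or APOBEC3, wait longer with the next donor, assuming healthy mocks. If the lining has gone, stop sooner. Believe a negative only when late lesions are there and your positive control works.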